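How can a reassuring measurement accompany a failed function? At nerve terminals, energy transfer between fluorescent tags shows that two fusion proteins have associated. Cut their third partner and transmitter release stops, yet the terminals still give a signal, probably from pairs that cannot drive fusion.

Consider also influenza particles used as antivirals because a truncated genome segment interferes with the virus. A batch can contain the usual number of particles and still suppress infection weakly. Probably many have lost that segment, which the count does not require.

Each measurement asks less of the sample than the real task does, and therefore passes some duds.

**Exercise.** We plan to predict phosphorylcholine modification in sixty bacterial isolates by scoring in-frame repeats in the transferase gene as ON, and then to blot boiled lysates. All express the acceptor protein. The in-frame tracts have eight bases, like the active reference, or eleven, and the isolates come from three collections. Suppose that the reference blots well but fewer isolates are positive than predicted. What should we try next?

**Solution.** The frame, like the fluorescence or the particle count, is the undemanding test, and modifying the acceptor is the real task. The prediction is therefore the likely source of the excess, and adjusting the blot could waste weeks. The match is imperfect in a useful way: nothing need be missing from this protein, and the suspect difference is readable in the sequence.

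An in-frame tract can encode an inactive enzyme. One such transferase gives no detectable modification with eleven bases, although it gains only a glycine, and the reason is unknown. Move the eleven-base isolates from ON to unresolved, and sort the blots by exact length. Retest several independent ones with eight-base and frameshifted controls, resequencing the tract from the same cultures. If they are consistently negative, call eleven OFF. If isolates sharing an allele disagree, examine the other pathway genes.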